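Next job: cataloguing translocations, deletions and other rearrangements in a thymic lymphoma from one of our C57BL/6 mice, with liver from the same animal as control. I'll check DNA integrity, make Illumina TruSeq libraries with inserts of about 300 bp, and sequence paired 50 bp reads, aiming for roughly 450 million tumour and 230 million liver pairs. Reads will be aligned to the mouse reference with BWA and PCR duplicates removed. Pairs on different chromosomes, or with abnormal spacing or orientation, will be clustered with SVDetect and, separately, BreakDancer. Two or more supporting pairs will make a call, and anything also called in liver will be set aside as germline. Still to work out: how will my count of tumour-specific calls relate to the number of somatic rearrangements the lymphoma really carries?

The count will probably far exceed the true number, with most calls being false. I'd roughly expect hundreds to thousands of calls against perhaps tens of real rearrangements.

About 40% of the mouse genome is repetitive, and a 50 bp read can easily align to the wrong copy, making a normal pair look like a translocation or deletion. These errors recur between the same similar sequences, so among 450 million pairs, two supporting pairs is a very low bar. They come from independent fragments and survive duplicate removal.

Liver subtraction will remove the most frequent artefacts, but with half the depth, many that just reach two pairs in the tumour will give one or none in liver and appear somatic. Agreement between callers helps little because both use the same alignments.

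Tumour fragment coverage is roughly 50-fold, so clonal events should have many supporting pairs. I'll require stronger support and high mapping quality, realign candidates more sensitively, reject those with any liver support, and confirm survivors by junction PCR in both tissues before counting them.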